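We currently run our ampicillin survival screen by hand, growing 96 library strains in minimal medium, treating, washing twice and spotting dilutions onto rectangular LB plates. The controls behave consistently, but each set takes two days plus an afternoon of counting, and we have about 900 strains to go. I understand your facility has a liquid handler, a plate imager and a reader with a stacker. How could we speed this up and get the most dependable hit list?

I'd keep your colony readout, provided it passes the recovery check below, and move the washing, dilution and spotting to the liquid handler and the counting to the imager. With controls, 900 strains fit on about 11 plates, so batches of four would cover the library in three runs. Do that twice from independent cultures, changing strain positions if you can.

First, check recovery. Ampicillin-damaged cells from minimal medium can die on LB agar yet recover in liquid, and fast growers may lose far more, skewing the ranking even with consistent controls. This may not hold for your strains, so count wild type, controls and a few slow growers both on LB and by most probable number (MPN), scoring replicate tenfold dilutions in your minimal medium until no new wells turn turbid. If the MPN-to-colony ratio after treatment clearly differs between strains, screen by MPN on the robot and reader instead.

Then run one previously scored plate both manually and on the robot. Pellet loss is the likeliest problem, so aspirate slowly and leave a fixed residual volume. Also try replacing the washes with beta-lactamase, which could remove centrifugation altogether if the counts agree. Spot about 5 µL of each tenfold dilution onto level, well-dried agar, image while colonies are still separate, and check some automated counts by eye.

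Scatter about six wild-type wells across each plate, along with blanks and known high and low survival controls. Count every strain before treatment as well as after, and stagger plates to keep exposure times equal. Use the stacker for growth curves in your minimal medium, because slow growers and auxotrophs tend to be killed more slowly by ampicillin and will probably be your main false hits.

Score log survival relative to each plate's median, using wild type instead if the library is enriched for likely hits. Shortlist strains more than about three robust standard deviations away, plus near misses that agree across both runs, and record empty spots as below detection. Confirm these from fresh colonies with triplicate kill curves counted by MPN as well as plating, and an MIC to separate tolerance from resistance, then complement or remake the best mutants.

If imaging proves the bottleneck, regrowth time in minimal medium in the reader can serve as a first pass, though it confuses fewer survivors with longer lag. Bring your protocol, plate maps and a scored dataset for the pilot.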